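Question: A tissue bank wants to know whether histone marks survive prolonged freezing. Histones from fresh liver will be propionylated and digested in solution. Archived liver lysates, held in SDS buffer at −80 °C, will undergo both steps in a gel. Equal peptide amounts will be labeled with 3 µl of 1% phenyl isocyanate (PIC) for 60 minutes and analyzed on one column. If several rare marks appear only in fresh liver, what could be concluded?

Model answer: The groups differ in processing as well as age, and detection depends on a chemical reaction performed after that processing. When a reaction's yield varies with sample history, poor conversion can imitate loss of the thing being measured.

Only the archived peptides pass through a gel. Part of their signal will remain in unlabeled forms, possibly because gel-derived material consumes PIC, although this has not been tested. Rare marks could thus disappear from the data while remaining intact in storage. The result would not establish degradation, and the bank might write off a useful collection.

An hour with 1% PIC is inadequate for gel-extracted histone peptides, and it is unsafe to assume that lengthening the incubation is enough. The bank should take both groups through the gel workflow and, in a fume hood, add 3 µl of fresh 5% (v/v) PIC in acetonitrile per 10 µl of peptides at pH 8.5. After 90 minutes at 37 °C, it should check for comparable labeling by searching with PIC as a variable modification.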